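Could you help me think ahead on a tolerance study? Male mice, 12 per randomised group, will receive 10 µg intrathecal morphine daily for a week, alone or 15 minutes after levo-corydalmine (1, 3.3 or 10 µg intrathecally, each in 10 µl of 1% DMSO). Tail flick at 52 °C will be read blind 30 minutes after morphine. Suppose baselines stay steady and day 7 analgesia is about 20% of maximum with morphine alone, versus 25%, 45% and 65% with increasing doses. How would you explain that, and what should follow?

Your combination groups receive DMSO, an extra puncture and another 10 µl of fluid that the morphine-only mice do not. DMSO can affect nerve conduction, and the injection could irritate tissue or alter morphine's spread. However, all three doses share these exposures, and the lowest sits only five points above morphine alone. A vehicle effect is therefore probably small and cannot explain the climb from 25% to 65%.

The top dose is 1 mg/ml in mostly aqueous solution, so check that it stays dissolved. Precipitation or loss to the syringe would tend to flatten your dose response rather than create it.

Levo-corydalmine is also still present at testing, so it could add analgesia or acutely potentiate morphine. Steady baselines argue against lasting sensory or motor impairment, but do not exclude a brief drug effect. That effect would need to supply about 45 points at the top dose, which is a lot for a compound of this class against a strong heat stimulus, though worth measuring.

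I would read the result as dose-dependent preservation of morphine analgesia, most likely through reduced tolerance, with little effect at 1 µg. Follow it with vehicle-plus-morphine and levo-corydalmine-only groups, a motor check and a day 1 comparison at submaximal morphine. Then measure morphine dose responses after levo-corydalmine has cleared, where a smaller rightward shift would confirm reduced tolerance. Spinal dopamine receptor antagonism and reduced glial activation are reasonable mechanisms to test afterwards.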